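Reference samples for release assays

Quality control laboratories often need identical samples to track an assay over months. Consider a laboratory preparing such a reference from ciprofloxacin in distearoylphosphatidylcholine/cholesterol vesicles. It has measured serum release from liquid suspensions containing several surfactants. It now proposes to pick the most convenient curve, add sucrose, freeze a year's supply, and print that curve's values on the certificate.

Select the surfactant and assign reference values using thawed material. Performance in liquid does not predict survival on freezing, even with sucrose. In the related hydrogenated soy phosphatidylcholine formulation, polysorbate 80 agglomerates the lipid, whereas polysorbate 20 and Brij 30 leave it dispersed. Those two chiefly increase initial free drug. The retained ciprofloxacin crystallizes and releases about half as fast as in unfrozen vesicles, so a certificate based on liquid samples could misstate both quantities.

As a starting screen, combine 12.5 mg/mL drug, 90 mg/mL sucrose and 0.05–0.2% polysorbate 20, keeping sucrose to lipid near 4:1 by weight. Allow thirty minutes before freezing 1 mL portions in liquid nitrogen. After room-temperature thawing and vortexing, discard candidates that form deposits or grow turbid within thirty minutes.

Assay promptly beside unfrozen and surfactant-free frozen controls. Record initial percent free drug, R0, separately from thirty-minute release of the remainder, 100 × (R30 − R0)/(100 − R0).

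This guidance rests on one formulation in vitro. A different lipid requires rescreening, and cryo-electron microscopy can establish whether crystals form.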